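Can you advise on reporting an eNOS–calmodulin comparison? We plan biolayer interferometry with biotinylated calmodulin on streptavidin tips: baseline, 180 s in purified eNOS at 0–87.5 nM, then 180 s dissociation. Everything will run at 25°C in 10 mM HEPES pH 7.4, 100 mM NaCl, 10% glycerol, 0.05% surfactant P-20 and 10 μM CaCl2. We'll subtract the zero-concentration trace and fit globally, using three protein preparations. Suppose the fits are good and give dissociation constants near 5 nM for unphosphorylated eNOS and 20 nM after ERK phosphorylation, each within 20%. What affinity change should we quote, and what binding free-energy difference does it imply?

Let's follow eNOS from the well to the fitted number. It can first land either on calmodulin or on the sensor itself, and subtracting the zero-concentration trace won't remove the latter. To create a fourfold shift, though, sticking would have to supply a substantial share of the signal and differ with phosphorylation. With at most 87.5 nM protein, salt and 0.05% surfactant, that is unlikely, and we would expect it to spoil the global fits. A calmodulin-free tip at the top concentration would document this cheaply.

Once bound, eNOS is a dimer, so its second site could catch a neighbouring calmodulin. If bridging dominated and both sites were weakened equally, a fourfold shift could represent as little as twofold per site. However, strong bridging tends to give multiphasic, very slow release and unusually tight binding. We have good fits and a value consistent with the established low-nanomolar affinity of eNOS for calmodulin. We should keep loading light and describe the constants as apparent, but we have no grounds to rescale them.

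Finally, eNOS has to leave the tip fast enough for us to measure. With a rough association rate of 10⁵ to 10⁶ per molar per second, a 5 nM complex loses about 9 to 60% of its signal in 180 s. That is measurable after drift subtraction, and the agreement across preparations supports it.

So we quote about fourfold weaker apparent calmodulin affinity after ERK phosphorylation, with Kd rising from 5 to 20 nM. The free-energy difference is RT ln(20/5), or 2.48 kJ/mol × 1.39, making binding less favourable by about 3.4 kJ/mol (0.82 kcal/mol) at 25°C in this buffer with 10 μM CaCl2. Treating the 20% figures as independent errors gives roughly 4 ± 1-fold and 3.4 ± 0.7 kJ/mol.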